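# Isopropanol lets SPRI beads separate short oligos about 20 nt apart

When size-selecting nucleic acids under 100 nt, you might expect to need denaturing PAGE, because standard SPRI beads don't resolve them and added isopropanol supposedly captures everything. In fact, at fixed PEG, capture depends steeply on both length and isopropanol concentration. Shorter oligos need more isopropanol, so an intermediate concentration captures the longer fragment and leaves most of the shorter one behind.

At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. Oligos around 20 nt are mostly lost even at 54.5%. The pattern holds for 19–66 nt single-stranded DNA on SPRIselect beads, starting from 100 ng in 50 µl of water. The approach also works for small RNA libraries, but exact recoveries aren't established for RNA, duplexes, or other lengths, beads, PEG levels or inputs.

Choose a concentration between your fragments' half-recovery points. At 41%, expect about four fifths of a 58-mer and only a tenth of a 37-mer when each is alone. To reach that condition, add 87 µl of bead suspension containing 20% PEG and 95 µl of pure isopropanol to a 50 µl sample.

Separation trades purity against recovery. From a mixture of those two lengths, 38% recovers about two thirds of the longer oligo with little of the shorter. At 44%, you recover essentially all of the longer one with noticeable carryover. Mixtures roughly follow single-oligo recoveries.

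If you want the shorter fragment, start by adding fresh beads to the supernatant and raising isopropanol to 54.5%. After a 38% first step, expect nearly all the 37-mer plus a third of the 58-mer. After 44%, expect about a third of the 37-mer, almost pure. Compare input and eluate on an electrophoresis trace to confirm that the short peak remains and the long one shrinks.

For small RNA libraries, replace gel purification with bead selection, starting after 3′ adapter ligation. Expect minimal tRNA and similar miRNA profiles. Synthetic RNA can yield roughly five times more ligated product than with gels, although it isn't established that this gain is typical. PAGE is still right when you need near-complete separation or single-nucleotide resolution.

Before committing samples, run the wanted and unwanted fragments separately with your own buffer and beads, at your chosen concentration and three percentage points either side. Compare eluate with input by fluorometry. Raise the isopropanol if you lose the longer fragment, and lower it if the shorter one carries over. If they separate well enough for your next step, skip the gel.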